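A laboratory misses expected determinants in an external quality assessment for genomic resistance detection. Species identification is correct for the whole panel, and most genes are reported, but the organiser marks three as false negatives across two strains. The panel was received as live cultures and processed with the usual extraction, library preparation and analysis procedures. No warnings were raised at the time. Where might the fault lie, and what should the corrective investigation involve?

The fault most likely lies in the analysis or reporting, although three misses in two strains would also fit plasmid loss during culture. The quickest way to separate these is to obtain the expected sequences from the organiser and map the original raw reads to them. Preserve the files, logs, extracts and cultures before changing anything.

The causes to work through are these:

- If the determinant is in the assembly, check database content and version, identity and coverage thresholds, gene names and reporting filters. If you use RGI, a close variant can fall just below its bitscore cutoff and go unreported, so add --include_loose, judge hits by identity and coverage, and confirm with a second tool. Point mutations often need a separate option, such as the organism setting in AMRFinderPlus. Correct the configuration and rerun.
- If it is well covered by reads but broken or absent in the assembly, suspect repeats or contig filtering. Inspect the unfiltered assembly and add a read-based screen, such as ResFinder with KMA.
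- If only a few reads support it, look for low or uneven depth and extraction or library bias. Resequence to around 50-fold or more. Size selection and nanopore ligation libraries can lose small plasmids.
- If it is absent from good reads, suspect plasmid loss, especially when linked genes and the replicon are missing too. Return to the supplied culture, plate with and without a relevant antibiotic, and test a sweep by PCR alongside susceptibility testing.
- If the sequence type differs from the organiser's, trace a sample swap, which correct species identification does not exclude.

Should the supplied culture also test negative, request a replacement and ask whether other participants missed the same determinants.

Record the nonconformity, its demonstrated cause and why quality control missed it, bearing in mind that ordinary assembly metrics do not measure gene detection. Verify the fix on the whole panel and the validation set, then review routine results from the affected period and amend reports where necessary. To prevent recurrence, minimise subculture, record software and database versions, and rerun known positives after each update. Close the investigation with a successful blinded repeat.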